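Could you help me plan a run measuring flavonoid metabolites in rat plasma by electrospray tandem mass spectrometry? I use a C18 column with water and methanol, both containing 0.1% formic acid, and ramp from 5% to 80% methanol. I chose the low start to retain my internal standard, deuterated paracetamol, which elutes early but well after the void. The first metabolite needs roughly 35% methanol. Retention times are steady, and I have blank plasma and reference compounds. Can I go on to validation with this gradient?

Early peaks can give unreliable electrospray areas when they elute in a mobile phase consisting mostly of CO2, because the spray can pulse. In supercritical fluid chromatography, that is a reason to start a few points below the modifier level the first analyte needs, since an early standard would pass its noise to every result. Your mobile phase is water and methanol, so that cause is absent. Keep the 5% start, which helps separate the standard from unretained salts, and validate as usual.

1. Add the same amount of internal standard to all calibrators, controls and samples before extraction.
2. Prepare calibrators in blank plasma across the expected range, and fit the analyte-to-standard area ratio against concentration.
3. Measure accuracy and precision with replicate low, middle and high controls on several days.
4. Check recovery, carryover and matrix effects in several lots of plasma, including whether the standard tracks the metabolites adequately.

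If these meet your acceptance limits, run the study samples on the gradient you already have, with controls spread through each batch.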